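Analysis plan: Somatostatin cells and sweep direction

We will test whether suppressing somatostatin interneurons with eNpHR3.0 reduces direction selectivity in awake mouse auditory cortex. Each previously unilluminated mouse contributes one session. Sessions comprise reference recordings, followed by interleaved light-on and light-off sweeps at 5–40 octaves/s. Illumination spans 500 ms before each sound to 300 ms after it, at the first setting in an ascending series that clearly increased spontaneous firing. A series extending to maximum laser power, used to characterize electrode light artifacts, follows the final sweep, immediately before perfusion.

We will use the standard paired comparison. A full power series can undermine that comparison when it comes first, because strong interneuron silencing may leave cortex unresponsive and bursty during both trial types. Here it follows the last sweep, and no mouse is recorded again. It cannot have affected the tuning data, so the light-off trials serve as ordinary controls.

1. Extract the data from the start of the reference recording through the final sweep trial. Sort spikes and apply the same isolation and responsiveness criteria to every session.
2. Check recording stability by comparing light-off firing rates, burstiness, and sound responses in the reference period, after the light was set, and in the last sweep trials. Lasting effects of light are unquantified and differ between labs, so the analyst should confirm stability directly.
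3. Report each mouse's increase in spontaneous population firing as 100 × (on − off)/off, with 25–100% as the working acceptance range. This describes suppression better than laser power does.
4. For each unit, sweep, and condition, subtract that condition's mean rate during the 200 ms before sound onset. Set negative responses to zero. Separate baselines keep increased spontaneous firing from being counted as a sound response.
5. Calculate |U − D|/(U + D) at each sweep rate, where U and D are the upward and downward responses. Where both are zero, report the index as undefined and omit that pair.
6. Subtract light-off selectivity from light-on selectivity. Estimate the mean difference and its confidence interval, accounting for units nested within mice.
7. Examine preferred and non-preferred responses separately to identify the source of any change.

A decrease will be read as evidence that somatostatin cells contribute to selectivity. We expect any decrease to be partial, since some selectivity may arrive from subcortical inputs. A null will mean that no effect was detected at this level of suppression, which does not exclude a contribution.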